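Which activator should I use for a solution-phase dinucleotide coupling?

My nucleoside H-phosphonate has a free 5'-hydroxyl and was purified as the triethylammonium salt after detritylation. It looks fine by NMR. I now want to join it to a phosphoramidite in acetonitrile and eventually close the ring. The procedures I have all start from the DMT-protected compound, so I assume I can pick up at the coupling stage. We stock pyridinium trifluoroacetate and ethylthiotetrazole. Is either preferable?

The usual move is to add an activator directly to the isolated salt, and its weakness is that the salt may hardly dissolve in acetonitrile. When that happens, coupling can stay poor with more pyridinium trifluoroacetate or with ethylthiotetrazole, because your nucleoside is still sitting there as a solid.

Run the dichloroacetic acid and pyridine steps even though you have no DMT. They can make the material soluble and let it couple without either activator. Make sure your other protecting groups tolerate acid, and count equivalents from the H-phosphonate.

1. Take up the salt in 12 mL of dichloromethane per mmol. Add 10 equivalents of water, followed by 12 mL per mmol of 6% dichloroacetic acid in dichloromethane (roughly 9 equivalents). Give it 10 minutes of stirring.
2. Add about 18 equivalents of pyridine.
3. Remove the solvent and co-evaporate with anhydrous acetonitrile three times. Leave the residue crude, since a wash or column could take out the pyridinium salt or return you to the triethylammonium form.
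4. Redissolve at about 0.4 M in anhydrous acetonitrile. Look carefully, and sort out any undissolved material before spending your amidite.
5. Add 1.3 equivalents of amidite in enough acetonitrile to reach about 0.1 M. Stir for 10 minutes at room temperature, adding no activator.
6. Check by phosphorus NMR for the phosphite triester around 140 ppm and the surviving H-phosphonate around 0–6 ppm.
7. Treat with 3 equivalents of tert-butyl hydroperoxide for 30 minutes, then quench, detritylate and cyclize normally.

The better solubility may come from forming the H-phosphonic acid, though the species present after adding pyridine is uncertain. Leftover pyridinium dichloroacetate probably does the activating.

Support for this is narrow, and I can't promise a particular gain. If your salt dissolves freely at 0.1 M in dry acetonitrile, an ordinary activator may be enough. Try both routes on small portions before dropping the treatment.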